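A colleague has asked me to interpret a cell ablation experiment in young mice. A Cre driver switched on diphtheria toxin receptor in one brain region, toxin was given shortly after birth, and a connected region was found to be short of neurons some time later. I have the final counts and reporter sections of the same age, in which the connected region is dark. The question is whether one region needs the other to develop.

Nobody imaged the reporter at the age when the toxin went in. Although the DNA change lasts, detectable fluorescence may not, so the real lesion could be wider than these sections suggest.

I will start by requesting reporter animals of that age and searching both regions, along with the rest of the brain. Any weak signal puts a population under suspicion, given how little receptor the toxin needs. To see which suspects actually die, I will follow death markers and microglial buildup every day to the endpoint. Sparser sampling could straddle a brief, late peak.

Survival in each layer will be 100 times the ablated count divided by the count in toxin-exposed Cre-negative littermates, measured in equally wide strips. Populations without label at dosing will test specificity.

I will accept dependence if a driver-independent lesion of the intended region recreates the phenotype and deleting the unintended cells alone fails to. How often drivers behave this way is uncertain, so I must check this one directly.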